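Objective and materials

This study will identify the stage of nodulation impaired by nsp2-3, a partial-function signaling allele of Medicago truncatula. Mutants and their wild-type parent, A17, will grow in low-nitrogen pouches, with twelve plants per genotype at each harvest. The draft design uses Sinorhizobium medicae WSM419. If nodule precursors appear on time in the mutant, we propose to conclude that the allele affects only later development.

Design and analysis

The draft will be expanded to include Sinorhizobium meliloti 1021. With WSM419, nsp2-3 shows no visible early lag, but with 1021 it lacks visible precursors at day 4 and has nothing beyond precursors at day 10. A17 passes through the same stages with both, so the draft's control could not reveal this dependence.

Each genotype will receive each strain separately at five days of age, at an optical density (OD600) of 0.1. This raises each harvest from 24 plants to 48. On days 4, 10 and 18 after inoculation, we will record the stage reached and count precursors and nodules under a microscope.

For each count, day and strain, the gap will be the mutant mean minus the wild-type mean. The main comparison will be between the two strains' gaps. Day 18 will separate delay from blockage and capture later defects, including the short, mostly white nodules this mutant makes with WSM419.

Where the gaps agree, we will state the finding for these two strains. Where they differ, we will present both and call the phenotype strain-dependent.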